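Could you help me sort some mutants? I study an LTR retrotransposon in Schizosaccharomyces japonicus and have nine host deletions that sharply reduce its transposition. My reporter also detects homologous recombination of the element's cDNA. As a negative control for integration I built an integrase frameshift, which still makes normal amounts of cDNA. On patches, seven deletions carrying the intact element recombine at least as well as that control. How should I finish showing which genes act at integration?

Build a different control before classifying those seven. Your deletions carry intact integrase, whereas the frameshift removes it. In Tf1, that protein boosts recombination even without catalysis, so a strain matching the frameshift is about a third short of a pure integration block. Your element may differ, so measure its baseline directly.

1. Make several active-site substitutions, and confirm that they abolish integration while preserving integrase and cDNA levels.
2. Assay them beside wild type, the frameshift and all nine deletions. Count recombinants per viable cell from liquid cultures, since patches can hide severalfold losses.
3. Express everything relative to wild type. Call the mean of the substitutions B, and set a cutoff slightly below B, guided by allele and replicate scatter.
4. For deletions below the cutoff, suspect expression, reverse transcription, nuclear import or recombination itself, even if they beat the frameshift.
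5. Quantify Gag and integrase in all nine, set aside any reduced twofold or more, and check mature cDNA by blot.

Report the survivors as late-step candidates, since a direct role in integration needs further evidence.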